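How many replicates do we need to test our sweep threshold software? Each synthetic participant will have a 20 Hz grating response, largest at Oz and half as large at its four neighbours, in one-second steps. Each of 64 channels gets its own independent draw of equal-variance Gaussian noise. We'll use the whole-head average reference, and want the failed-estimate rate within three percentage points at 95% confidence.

Spectral leakage needn't trouble you, since each step holds exactly twenty cycles.

Before counting runs, I'd ask whether a localized signal is best served by a global baseline. Subtracting close neighbours can do better when they carry the same noise. On real scalps they do, which is why a five-electrode occipital reference including Oz can raise z-scores and stabilise contrast and orientation thresholds.

Your channels, however, receive independent draws, so there is nothing shared to cancel. Subtracting the four neighbours' mean from Oz would halve the signal while increasing noise variance by a quarter. The whole-head average barely changes either, so keep it.

That leaves an ordinary binomial calculation. At the least favourable failure rate, 50%, you need 1.96² × 0.25 / 0.03², or about 1,070 replicates. Generate 1,100 synthetic participants per condition and analyse them as planned.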